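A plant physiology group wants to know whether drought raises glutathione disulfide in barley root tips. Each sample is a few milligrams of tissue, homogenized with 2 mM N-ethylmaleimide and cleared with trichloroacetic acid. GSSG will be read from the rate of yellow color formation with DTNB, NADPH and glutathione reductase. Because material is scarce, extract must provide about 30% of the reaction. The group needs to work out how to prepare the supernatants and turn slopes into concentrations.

Extract each supernatant three times with five volumes of 1-octanol, discard the upper layers, and neutralize without evaporating. The reasons follow from how the slope is generated.

At low concentration, v = b + kaC, where b is the blank rate, C is the GSSG concentration, k is the uninhibited response, and a is the fraction of activity surviving sample preparation.

N-ethylmaleimide lowers a and must be removed. Each octanol wash leaves about a fifth, so three leave 2 mM × 0.2³ = 16 µM.

The washing solvent lowers a too, probably by dissolving in the extract. At this loading, its contribution is a factor of roughly 0.5 for dichloromethane, less for chloroform, and far less for ethyl acetate. For nearly insoluble octanol, it is about 0.95.

Buffer standards give (v − b)/k = aC, so dichloromethane halves the answer. Identically processed standards give (v − b)/(ka) = C, but the error from rate noise still scales as 1/a. You therefore need both matched standards and a large a.

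The procedure was developed for blood, so verify precision and spike recovery in root extracts.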